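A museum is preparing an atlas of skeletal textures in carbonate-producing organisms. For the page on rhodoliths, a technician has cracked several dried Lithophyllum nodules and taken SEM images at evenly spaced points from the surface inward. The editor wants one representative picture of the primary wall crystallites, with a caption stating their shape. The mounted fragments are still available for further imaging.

The choice follows from how the pictures arise. Apparent shape depends on the tissue, the wall layer and the viewing angle.

Tissue matters most. Evenly spaced frames sample tissues in proportion to their thickness, so most land in perithallus. Primary crystallites there often look ragged or granular, possibly through dissolution and recrystallization, and epithallial walls are seldom clearer. The commonest appearance can therefore mislead, and extra frames only repeat the bias. It follows that the technician should deliberately seek the hypothallus, where plates are most regular, either at the crust's base or overgrowing an old conceptacle roof.

Next, primary material lies outermost and is scarce in cross walls, so the frame belongs on a boundary between filaments. Finally, a plate seen edgewise resembles a rod, so only face-on views reveal the rhomboids, roughly 0.3–0.4 µm wide.

Confirm the shape in several cells and name the tissue in the caption. The tissue premise rests on limited observations, and laboratories disagree about it, so test it by imaging both tissues within one nodule.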